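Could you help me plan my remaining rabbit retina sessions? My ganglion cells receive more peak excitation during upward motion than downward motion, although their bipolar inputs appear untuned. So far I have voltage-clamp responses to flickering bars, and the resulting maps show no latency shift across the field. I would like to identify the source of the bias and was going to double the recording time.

Map individual bipolar inputs in both space and time. Image glutamate in terminal-sized regions during bar noise at several orientations, and regress width, elongation, surround and kinetics against position along the upward axis.

Spatial differences can yield nearly as much selectivity as timing differences. Longer patch recordings would still pool overlapping inputs and hide them.

This possibility rests on modeling, so test it in your cells. Sum the fitted inputs, predict separate motion trials, and see how much bias disappears when you make each property uniform.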